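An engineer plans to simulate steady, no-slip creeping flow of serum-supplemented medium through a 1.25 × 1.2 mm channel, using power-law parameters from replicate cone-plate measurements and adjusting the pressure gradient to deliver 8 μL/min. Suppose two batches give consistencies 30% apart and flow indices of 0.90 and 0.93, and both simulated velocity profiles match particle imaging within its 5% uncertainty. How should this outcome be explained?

Particle imaging responds to velocity, so the question is how much rheology reaches the velocity field. You might expect a 30% difference in consistency to distort it, but in steady creeping flow of a power-law fluid, consistency only scales the stresses. Adjusting the pressure gradient to deliver 8 μL/min cancels it exactly and fixes the mean velocity at about 0.089 mm/s.

Only the flow index changes the shape. Using a circular pipe as a rough guide, the peak-to-mean ratio is (3n+1)/(n+1), giving 1.95 and 1.96 for your batches. That difference is under 1%, and a nearly square channel will behave similarly.

Could the shear thinning be absent altogether? Serum proteins can form a film at a rheometer's air interface and mimic it. A Newtonian fluid gives a ratio of 2.00, only about 2–3% higher, so it would probably match your images too.

The agreement is therefore expected, because flow rate and geometry set the profile, consistency drops out, and the flow indices are too close to distinguish at 5%. The simulated velocities are robust to this batch variation, but the match validates neither the consistency nor the shear thinning. Predicted pressure drop and wall shear stress will still differ by roughly 30%, and checking those requires a pressure measurement.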